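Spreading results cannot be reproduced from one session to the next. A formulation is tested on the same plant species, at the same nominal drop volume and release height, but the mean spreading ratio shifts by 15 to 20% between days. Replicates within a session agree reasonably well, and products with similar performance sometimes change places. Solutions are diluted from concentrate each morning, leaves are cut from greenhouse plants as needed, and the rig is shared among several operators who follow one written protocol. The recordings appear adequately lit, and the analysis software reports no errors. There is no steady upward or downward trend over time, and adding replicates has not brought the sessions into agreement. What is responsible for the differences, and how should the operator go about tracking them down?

The likeliest cause is the leaves, whose wettability varies with age, watering and time since cutting. Operator differences in drop release come next, followed by dilution, temperature and humidity.

First, check existing recordings for shifts in drop diameter and speed by day and operator. If pipetted surfactant drops look oversized, check for bubbles, which lower the ratio by inflating the initial diameter, and recompare sessions using bubble-free drops. Then run ten drops each of water and a reference formulation on Parafilm and leaves every session.

If only the leaves shift, standardise plant age, leaf position and cutting time. If water on Parafilm shifts, recalibrate the scale and have operators compare technique side by side. If the formulation shifts on Parafilm but water holds, dilute by weight and fix the water source, solution age and room conditions.

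Meanwhile, test all products in every session in random order, treating day as a block.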